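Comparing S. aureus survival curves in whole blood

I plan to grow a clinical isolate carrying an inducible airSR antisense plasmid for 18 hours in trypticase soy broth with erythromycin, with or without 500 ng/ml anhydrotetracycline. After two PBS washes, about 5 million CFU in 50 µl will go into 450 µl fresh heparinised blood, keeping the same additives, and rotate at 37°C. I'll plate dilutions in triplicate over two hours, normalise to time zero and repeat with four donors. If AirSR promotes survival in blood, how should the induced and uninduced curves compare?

I picture the induced bacteria making antisense RNA as they grow, diluting out AirSR and the products it controls over several generations. The PBS washes briefly remove inducer, but stationary cells are unlikely to rebuild those proteins in minutes without nutrients. They then meet inducer again in blood, so I expect them still to be depleted when complement opsonises them and neutrophils engulf them. Heparin leaves that killing largely functional.

Could anhydrotetracycline itself make them vulnerable? It can disturb membranes at higher concentrations, but 500 ng/ml is a usual induction dose, it inhibits ribosomes poorly, and binding to blood proteins should lower free exposure. To explain the result, it would have to appreciably change survival or phagocyte function within two hours, which seems unlikely. An empty-vector strain with and without inducer would confirm this.

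I also consider that depletion could slow overnight growth. Normalising each culture to its own time-zero count handles modest inoculum differences, and a parallel incubation in broth would show whether the depleted cells simply die anyway.

If AirSR promotes survival, I expect the induced curve to fall faster and lie below the uninduced curve, with a smaller percentage of its starting CFU recovered over the two hours. Donors will differ in overall killing, so I would compare the curves within each donor. A consistent gap in that direction would support a contribution of AirSR to survival in blood.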